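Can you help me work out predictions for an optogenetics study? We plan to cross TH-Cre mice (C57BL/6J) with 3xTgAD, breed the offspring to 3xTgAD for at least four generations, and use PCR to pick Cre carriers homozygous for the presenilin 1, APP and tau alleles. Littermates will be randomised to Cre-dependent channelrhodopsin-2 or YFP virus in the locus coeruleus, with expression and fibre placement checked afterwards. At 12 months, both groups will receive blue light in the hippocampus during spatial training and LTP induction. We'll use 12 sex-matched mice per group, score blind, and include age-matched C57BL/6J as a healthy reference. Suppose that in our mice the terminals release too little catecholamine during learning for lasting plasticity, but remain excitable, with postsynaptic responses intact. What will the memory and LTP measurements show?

Let's draw the chain first. Learning releases too little catecholamine, but the terminals can fire and their targets can respond. Channelrhodopsin should therefore add release just when noradrenaline and dopamine receptors are needed to stabilise plasticity.

Could the cross spoil this? Background can shift amyloid and tau pathology, but after the first cross and four backcrosses we expect roughly 97% of the unlinked genome to come from the 3xTgAD stock, with the disease alleles homozygous. More importantly, we randomise Cre-positive littermates, so the remaining background and any effect of Cre are shared. To change our prediction, the cross would have to remove the release deficit or make it irreversible, and our premise excludes both. It matters mainly for comparison with C57BL/6J, which is only an approximate healthy benchmark.

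Could the light itself alter plasticity through warming? At ordinary pulsed settings that should be small, and the YFP mice receive it too.

So we expect the channelrhodopsin mice to remember the location better than YFP littermates, especially at delayed testing, and probably to learn it faster. Their LTP should be larger and more persistent, with the clearest separation late in the recording, as YFP responses decay towards baseline. Both measures should move towards the healthy reference, although other pathology may prevent full recovery. We would read that as rescue by stimulating locus coeruleus terminals, with receptor antagonists needed to tell whether dopamine or noradrenaline carries it.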